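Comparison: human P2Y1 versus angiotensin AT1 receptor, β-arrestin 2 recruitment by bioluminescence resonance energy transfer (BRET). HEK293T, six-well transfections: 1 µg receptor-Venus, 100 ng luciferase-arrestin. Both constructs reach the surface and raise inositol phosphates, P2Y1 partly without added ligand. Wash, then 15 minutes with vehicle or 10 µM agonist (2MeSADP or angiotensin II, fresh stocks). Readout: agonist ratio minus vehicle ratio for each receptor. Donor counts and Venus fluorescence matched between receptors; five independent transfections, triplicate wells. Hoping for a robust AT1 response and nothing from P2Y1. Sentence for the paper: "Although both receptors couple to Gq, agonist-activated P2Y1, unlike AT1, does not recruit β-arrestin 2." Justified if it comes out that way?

I need to know whether a flat P2Y1 result could arise even if the activated receptor recruits arrestin. Surface delivery and inositol phosphate responses argue against a dead construct. Matched donor and Venus signals deal with gross expression differences, and AT1 would show that the arrestin reporter works. Fresh 2MeSADP at 10 µM is far above its nanomolar potency, so underdosing is unlikely.

But P2Y1 signals partly without added ligand. That could be constitutive activity, or it could be activation by nucleotides from the cells. HEK293T cells release ATP, especially when washed, and surface enzymes convert it to ADP. Local concentrations could plausibly reach the range that activates an overexpressed receptor. Washing removes what has accumulated, but release resumes well within 15 minutes. AT1 has no comparable source of agonist, so the two vehicle wells may represent different states.

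Would partial activation be enough to hide recruitment? I have ten times more receptor plasmid than arrestin plasmid, so receptor probably far outnumbers the donor. BRET reports the fraction of luciferase-arrestin near Venus, and a minority of active receptors could capture most of the available pool. Extra agonist could then raise inositol phosphates while barely moving BRET. Subtracting vehicle would give zero for a receptor that was already recruiting strongly, and five transfections would just reproduce that zero.

I don't know that this is happening, but the planned readout cannot distinguish it from no recruitment. Comparing raw ratios between receptors would only be suggestive, because tag geometry differs. I need a P2Y1 baseline with activity suppressed.

So the sentence isn't justified by that outcome alone. I would add P2Y1 wells kept in apyrase during expression to lower ambient nucleotides, then washed and given either the antagonist MRS2500 or 2MeSADP, comparing unsubtracted ratios with the original vehicle wells. If the baseline falls and an agonist response emerges, P2Y1 recruits arrestin. If BRET stays flat despite confirmed suppression of basal inositol phosphates, I would write that P2Y1 showed no detectable β-arrestin 2 recruitment under these conditions.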